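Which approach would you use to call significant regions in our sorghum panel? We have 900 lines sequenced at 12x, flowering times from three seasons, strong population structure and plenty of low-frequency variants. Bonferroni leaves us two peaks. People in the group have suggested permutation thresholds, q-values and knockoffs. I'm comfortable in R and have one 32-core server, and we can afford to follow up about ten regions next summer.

I'd use a mixed model with a permutation threshold to call significance, then fill your ten follow-up slots by rank, labelling those below the threshold as suggestive. Bonferroni is conservative with sorghum's LD, though relaxing it may add only a few peaks.

Calculate each line's adjusted mean (BLUE) across seasons, then run GEMMA or GENESIS with a kinship matrix and about three PCs, checking the QQ plot. Try leaving the tested chromosome out of the kinship to recover power, provided inflation stays modest. Test variants individually down to about 2% frequency, or 18 inbred carriers, and pool rarer ones in gene-based SMMAT tests.

Don't shuffle raw phenotypes, because that destroys the population structure and miscalibrates the threshold. Permute decorrelated residuals and restore their covariance, as MVNpermute does in R. Run 1,000 scans and take the fifth percentile of their minimum p-values. Your server can handle that if you reuse the kinship decomposition.

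Clump hits into regions at r² around 0.2 and condition on each lead variant so that you don't pay for the same signal twice. Favour regions with consistent effects across seasons and carriers in more than one subpopulation. Check them against Ma1, Ma3 and Ma6, which are useful positive controls but probably don't deserve a slot. If daylength differed between seasons, scan each season separately too.

Q-values are useful for drawing up the suggestive list, at about 0.10, but a SNP-level FDR isn't a region-level FDR, since one broad peak can supply hundreds of discoveries. I'd skip knockoffs here. They are hard to build for structured inbreds, and the standard filter at 10% FDR returns nothing unless it can make at least ten discoveries. They become attractive with a larger panel and dozens of signals.

If only six regions look convincing, spend the remaining money on more replication of those six.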